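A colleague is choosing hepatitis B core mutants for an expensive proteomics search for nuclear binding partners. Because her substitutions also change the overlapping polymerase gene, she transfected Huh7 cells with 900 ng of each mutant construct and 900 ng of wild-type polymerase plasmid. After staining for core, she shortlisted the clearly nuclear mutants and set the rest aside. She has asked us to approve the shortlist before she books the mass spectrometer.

The shortlist may be missing good candidates. Added polymerase tends to keep core cytoplasmic, so her equal-mass mixture could hide milder nuclear phenotypes. Before booking, she should repeat the staining with polymerase below one-fifth of the core plasmid mass, such as 225 ng with 1,575 ng, and again with empty vector replacing polymerase. That second condition matters because the limit is only a guide from experience. She should include wild type, which can itself be nuclear, at matched dose, time and antibody, check comparable expression by blot, and select mutants that shift consistently.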